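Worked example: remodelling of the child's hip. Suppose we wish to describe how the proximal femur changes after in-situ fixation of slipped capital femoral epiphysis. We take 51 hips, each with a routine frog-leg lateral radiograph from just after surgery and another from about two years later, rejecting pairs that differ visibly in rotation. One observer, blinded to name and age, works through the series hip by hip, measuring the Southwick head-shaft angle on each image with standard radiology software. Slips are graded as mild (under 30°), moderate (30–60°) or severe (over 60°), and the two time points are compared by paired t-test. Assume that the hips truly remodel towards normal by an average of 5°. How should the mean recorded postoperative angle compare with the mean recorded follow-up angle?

I first need the direction. The Southwick angle increases with posterior slip, so remodelling towards normal makes it smaller.

Could reading variability hide 5°? If I allow a rough error of 3–4° per image, each paired difference carries about 4–6° of error. Across 51 hips, that falls to about 0.6–0.8° for the mean, well below the true change. Small residual differences in rotation add scatter, but rejecting visibly mismatched pairs limits this.

Drift would matter if all the postoperative films were read in one session and all the follow-up films in another. Here the observer works hip by hip, so any slow shift in technique affects both images of a pair almost equally and cancels on subtraction. To erase the effect, the reading convention would have to shift by 5° within pairs, consistently in one direction, which I find implausible.

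I also wonder about expectation, since skeletal maturity may reveal which film is later despite the blinding. That could nudge landmark placement and slightly exaggerate the improvement. However, the angle is constructed from defined landmarks, and this bias would most likely affect the exact size of the difference while leaving its direction intact.

I therefore expect the mean recorded postoperative angle to be about 5° higher than the mean follow-up angle, for example 35° falling to 30°. The paired t-test should readily detect that change.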